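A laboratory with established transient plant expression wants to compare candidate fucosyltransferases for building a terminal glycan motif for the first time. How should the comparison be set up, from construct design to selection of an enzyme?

Compare the candidates on one secreted reporter glycoprotein in an identical background, and select by mass spectrometry. First confirm that the plants make the precursor, such as LacNAc or LacdiNAc, because a shortage makes every enzyme look poor.

- Clone three to six candidates, including one of proven activity (for fucosylated LacdiNAc, Schistosoma mansoni FucTD or FucTE), with the same vector, promoter and C-terminal tag. Start with native Golgi anchors.
- Use a tagged reporter with one or two occupied sites, ideally in ΔXT/FT Nicotiana benthamiana to reduce core fucose background.
- Infiltrate each strain at OD600 0.2 to 0.3 with p19, equalising total density with empty vector. Include reporter alone, the precursor pathway alone, and each candidate without that pathway.
- Use at least four plants per combination, matching leaf positions, and harvest on day five.
- Check enzyme expression and screen with a motif-specific antibody. Then purify the reporter and release glycans with PNGase A, which tolerates plant core fucose.
- Confirm fucose position by MS/MS and exoglycosidase digestion, since mass alone cannot distinguish isomers.

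Retest the best two over a tenfold range of inoculum in three independent batches. Choose the enzyme giving the highest reproducible share of correct motif, with few side products and acceptable reporter yield. With LacdiNAc, some enzymes also yield fucosylated GlcNAc lacking GalNAc (203 Da lighter), so lost GalNAc lectin binding does not prove conversion. If a candidate expresses but performs poorly, try the late Golgi anchor from rat sialyltransferase before discarding it.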